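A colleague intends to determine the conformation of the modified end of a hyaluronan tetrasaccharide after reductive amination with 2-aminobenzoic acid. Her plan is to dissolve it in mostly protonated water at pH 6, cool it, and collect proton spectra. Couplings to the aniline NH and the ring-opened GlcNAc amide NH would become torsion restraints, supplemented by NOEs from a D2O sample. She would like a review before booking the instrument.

These couplings appear as splittings of NH signals, and they can be read only if each proton stays on its nitrogen long enough. Generic exchange rates therefore steer people toward pH 6 and predict no amide signal above 9. For this molecule, that guidance misleads. At 5 °C, the best pH between 2 and 11 for restraints involving both linker protons is 9.4, although the explanation remains open.

The main revision is thus to the water sample. She should make it 1 mM in 95% H2O/5% D2O at pH 9.4, hold it at 5 °C, and take the three-bond couplings straight from a 1D spectrum without presaturation. She should leave out buffer, since many buffers accelerate exchange.

The NOE work on carbon-bound protons can stay at pH 6.0, using 3 mM sugar in 100% D2O at 5 °C and 700 ms mixing. Shifts for this compound barely differ between the two pH values, which supports a common structure. Once she has verified that agreement for her nonexchangeable protons, she should fit both restraint sets to an ensemble of several conformers.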